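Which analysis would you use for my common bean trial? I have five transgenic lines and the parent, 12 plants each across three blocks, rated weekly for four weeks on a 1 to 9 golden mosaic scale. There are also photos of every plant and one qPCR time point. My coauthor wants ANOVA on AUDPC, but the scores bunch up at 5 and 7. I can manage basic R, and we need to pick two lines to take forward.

I'd use an ordinal mixed model, which handles scores bunched at 5 and 7 without assuming equal steps between grades. With one row per plant per week, score as an ordered factor, and week and block as factors, the ordinal package fits it as:

clmm(score ~ line + week + block + (1|plant), data = d)

Give each plant a unique ID, and add (1|block:line) if each line's four plants sat together as a plot. Use emmeans for Dunnett comparisons with the parent. If the model won't converge, merge rarely used grades or drop a week when nearly everything scored 1.

Your coauthor's approach is also defensible, since summing four ratings smooths much of the bunching. Run AUDPC with line and block as factors, using plot means if plants were grouped, and check the residuals. If they look reasonable and the rankings agree, report AUDPC as the more familiar result, with the ordinal model as support.

Choose the two lines with the lowest disease that also have low virus, analysing normalized Cq values with the same blocking. If a line has much less virus but still rates 5 or 7, rescore all the photos blind for yellowing, leaf distortion and stunting separately, and compare each with the parent. One persistent symptom may be holding up the overall score and hiding partial resistance, which you'd confirm in the next trial.

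Plot the weekly scores too, so you don't pick a line that merely delays symptoms. If second and third place are close, have someone rank the coded photos for stunting and yellow area, or carry both forward.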